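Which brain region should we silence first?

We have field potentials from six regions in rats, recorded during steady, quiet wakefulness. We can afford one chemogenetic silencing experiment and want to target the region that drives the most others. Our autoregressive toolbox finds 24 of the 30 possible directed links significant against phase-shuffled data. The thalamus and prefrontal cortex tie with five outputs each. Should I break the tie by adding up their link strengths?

Verify the links before ranking anything. A few nonlinear couplings can make an autoregressive measure draw false connections throughout a network, so either hub could be an artefact. The model may be borrowing other channels as proxies for inputs it cannot represent. Shuffling destroys those relationships too, which would explain why they pass.

Rebuild the network with partial mutual information on mixed embedding (PMIME), allowing lags that cover all plausible delays. For each region, keep selecting the lagged signal that adds most conditional information about its future, using nearest-neighbour estimates, until the gain is insignificant. Other regions with selected lags are its drivers.

If your original network is much denser and disagrees strongly, suspect nonlinearity, distrust all of it and rank by PMIME outputs instead. First, though, consider whether coupling is confined to bands such as theta. PMIME can fail there, so disagreement alone proves nothing. If coupling seems both nonlinear and band-specific, the ranking is unresolved.

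The evidence is limited and differs between labs. Before committing animals, test both measures on known simulated networks matching your data's length and spectra, with linear, quadratic and band-limited links.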